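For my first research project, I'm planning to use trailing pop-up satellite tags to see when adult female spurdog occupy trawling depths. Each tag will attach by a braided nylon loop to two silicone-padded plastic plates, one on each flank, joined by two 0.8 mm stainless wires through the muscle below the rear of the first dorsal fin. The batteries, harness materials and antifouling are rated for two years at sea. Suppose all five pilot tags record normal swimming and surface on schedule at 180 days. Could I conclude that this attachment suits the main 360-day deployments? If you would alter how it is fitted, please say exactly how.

Five successes would show us that the attachment can last 180 days. Even for that duration, they leave a one-sided 95% upper limit on failure of about 45%, so we need a physical reason to expect the second six months to resemble the first.

The two-year ratings largely dispose of batteries, fouling and material decay, and adult spurdog grow too slowly for us to worry much about outgrowing the plates. But the tag's drag passes through the loop to the plates, then to two thin wires, and finally into muscle, which no rating covers. The silicone spreads pressure against the flanks while doing little about the backward pull. With every tailbeat, the wires bear on narrow strips of tissue that can die or remodel, letting them migrate like a slow cheese wire. As the tracks widen, the plates can rock and rub more.

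Would our pilot reveal this? A wire halfway out still holds a tag, and a wounded shark can swim normally. At release, we get the depth record while the evidence of damage swims away with the harness. We could thus have five perfect pilots and still lose tags, or record injured animals, in the remaining seasons.

We therefore want firmer tissue to carry the load. Spurdog have a substantial basal cartilage just behind the first dorsal spine, which should resist migration better than muscle, although that advantage is an anatomical inference.

So we cannot conclude that the attachment suits 360 days, because progressive cutting remains a credible risk. We should move the plates forward and pass both wires through that cartilage, spaced apart, clear of its edges and well above the vertebral column. We would seat the pads without compressing the skin and size the loop so the tag clears both dorsal fins. Before the main deployment, we should confirm placement and resistance to repeated loading on bycaught carcasses, then run the revised pilot for the full 360 days.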